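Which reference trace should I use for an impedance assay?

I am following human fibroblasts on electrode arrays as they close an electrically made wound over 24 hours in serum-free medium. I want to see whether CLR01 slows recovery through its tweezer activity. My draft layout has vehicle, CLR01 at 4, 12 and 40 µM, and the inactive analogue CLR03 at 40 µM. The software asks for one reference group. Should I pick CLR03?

Establish CLR03's own tolerated range first. It can damage serum-free fibroblasts above approximately 16.7 µM, even though they tolerate 50 µM CLR01. Damaged monolayers have lower impedance, so your proposed reference could hide real slowing.

Evidence for that cutoff is sparse, so check MTT and nuclei across both dose series in your own setup, accepting at least 90% of vehicle. Run the compounds side by side at accepted doses, likely 4 and 12 µM. Reference 40 µM CLR01 to vehicle, verify viability, and leave its specificity unclaimed unless CLR03 passes there too.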